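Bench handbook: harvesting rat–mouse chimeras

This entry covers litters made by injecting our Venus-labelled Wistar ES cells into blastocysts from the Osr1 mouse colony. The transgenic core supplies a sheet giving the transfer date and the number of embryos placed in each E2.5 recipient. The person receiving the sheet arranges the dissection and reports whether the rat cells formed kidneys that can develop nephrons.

1. Harvest at E13.5, eleven days after transfer. Embryos with enough rat cells for rescue apparently die by about E14.5, so older litters can look falsely negative.
2. Genotype hosts and graph kidney counts against the Venus-positive percentage from tail cytometry, because rescue needs around 30–40%. Absent kidneys below that level are uninformative. Evidence for this cutoff is sparse, so see where your own counts rise.
3. Culture rudiments on filters in DMEM with 10% serum for five to seven days, so that nephrons can differentiate without the embryo having to survive.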